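A PCR band of normal size can get a useful fruit fly thrown away. Geneticists make mutants by prompting a mobile piece of DNA to jump out, then checking for deletions where it sat. But a line can look intact there and still lack the protein, possibly because of a small, distant regulatory lesion.

Something similar happens in computational drug screening. Modelers commonly retain only receptor models that bind a known molecule in its familiar orientation. Yet a model with that molecule flipped can be better at picking out active compounds, possibly because its pocket accommodates them more readily.

Each field demands the usual sign of success, and loses the successes that come without it.

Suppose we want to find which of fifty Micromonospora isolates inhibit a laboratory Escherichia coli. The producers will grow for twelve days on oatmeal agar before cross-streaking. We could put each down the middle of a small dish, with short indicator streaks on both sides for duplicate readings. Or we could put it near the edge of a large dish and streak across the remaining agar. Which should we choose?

Short streaks assume that every real effect shows up nearby. They inspect one neighborhood, as the PCR does, and accept one pattern, as the modelers do. Now, with the related producer Streptomyces on ISP7 agar, Klebsiella can grow close in yet be inhibited farther out. The cause is unknown, so for our organisms this is only a suspicion. If it holds, small dishes could make active isolates look inert.

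Choose the large dish, and don't accept a zero gap as proof of inactivity. Swab evenly at 0.5 McFarland, keep streaks about 2 cm apart, and mark both ends. Read every stretch against a uniformly grown, producer-free control of the same medium and age. If you see distant thinning, keep the isolate and repeat with the stroke reversed. Real inhibition should return at a similar distance from the producer, whereas a dwindling inoculum should follow your hand.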